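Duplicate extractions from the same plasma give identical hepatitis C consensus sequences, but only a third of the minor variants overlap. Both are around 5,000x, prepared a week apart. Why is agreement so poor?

Most likely, too few RNA molecules made it into each library. If only 200 genomes were amplified, a 1% variant represents two molecules and is easily missed, while an early RT or PCR error can reach a similar frequency. Sequencing to 5,000x just rereads those molecules.

Plot the variant frequencies against each other, using raw counts even where no call was made, and consider these causes:

1. Low input gives wide scatter, with some substantial variants entirely absent from one replicate. Quantify both extracts by RT-qPCR and aim for at least 1,000 amplifiable copies per reaction for calls at 3%, or nearer 10,000 for 1%. Extract more plasma if necessary.
2. Calling too near the error floor gives disagreement mainly below 1 to 2%. If overlap improves sharply at 3 to 5%, raise your threshold.
3. A preparation difference tends to make one replicate the outlier. Check for an extra thaw, changed cycle numbers or variants matching other samples in that batch, and remake the affected library.
4. Primer mismatches, if you used amplicons, concentrate disagreement in particular regions. Trim primers and exclude or redesign those amplicons.

For the repeat, prepare duplicates together from a fresh aliquot, with separate reverse transcriptions. If no plasma remains, report only variants supported by both libraries. Your consensus is reliable either way.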